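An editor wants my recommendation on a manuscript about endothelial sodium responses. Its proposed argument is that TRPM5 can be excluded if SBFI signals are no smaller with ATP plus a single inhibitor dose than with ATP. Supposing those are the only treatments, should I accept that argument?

I need to see what the inhibitor does without ATP. TPPO at 500 μM itself increases SBFI readings in HGT-1 cells, making a largely TRPM5-dependent response look unblocked. That does not establish an endothelial artifact, but it justifies asking.

I will request solvent, ATP, inhibitor and combined treatments in parallel, at their dose and two smaller ones, plus dye-free inhibitor wells. A blocking dose with undisturbed baseline and background could support their case. Without one, they need validated knockdown or another assay. My recommendation is major revision.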